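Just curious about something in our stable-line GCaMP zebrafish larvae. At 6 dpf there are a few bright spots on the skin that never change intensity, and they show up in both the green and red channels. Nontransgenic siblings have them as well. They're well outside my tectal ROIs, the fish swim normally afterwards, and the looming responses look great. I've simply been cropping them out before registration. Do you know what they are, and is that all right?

They're most likely autofluorescent pigment cells, probably xanthophores, or iridophores if they look silvery under reflected light. Their presence in both channels and in nontransgenic siblings tells you they aren't GCaMP. Pigment cells like these are normal at 6 dpf, and both types persist in nacre fish, which lack only the melanophores.

Cropping them out is fine. Use the same crop for every frame of a recording, and leave enough margin that movement doesn't carry a spot across the edge. If one ever sits over the tectum, just mask it and avoid dwelling on it at high laser power, since pigment can heat up. Otherwise, carry on as you are.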